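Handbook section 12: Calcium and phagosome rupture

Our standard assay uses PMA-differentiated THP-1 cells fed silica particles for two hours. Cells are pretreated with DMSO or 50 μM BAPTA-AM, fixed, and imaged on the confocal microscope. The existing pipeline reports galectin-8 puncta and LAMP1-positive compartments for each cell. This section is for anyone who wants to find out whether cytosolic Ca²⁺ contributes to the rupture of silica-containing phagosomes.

Use galectin-3 to compare damage, and score galectin-8 as a separate response. Galectin-8 recruitment can depend on Ca²⁺ escaping at the lesion, so BAPTA-AM can remove nearly all of its signal from phagosomes that are still ruptured. Neither background subtraction nor volume normalisation corrects this.

1. Prepare DMSO, 50 μM BAPTA-AM and 50 μM EGTA-AM wells, each with and without silica. EGTA binds Ca²⁺ more slowly and tends to spare fast, local signals.
2. Pilot the silica dose and time until DMSO wells show clear, unsaturated galectin-3 labelling. This marker survives chelation but favours later, extensive damage.
3. Stain galectin-3, galectin-8 and LAMP1 together, so that you can compare recruitment on the same compartment.
4. Segment each channel independently, and count galectin-3-only, galectin-8-only and double-positive compartments. Searching within galectin-8 masks would discard the very ruptures that chelation hides.
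5. Take D as all galectin-3-positive compartments per cell. If compartment numbers differ between arms, use the positive fraction, so that abundance is not mistaken for injury.
6. Calculate ΔD = mean D(silica) − mean D(no silica) for each arm and experiment, which removes labelling caused by pretreatment alone. Compare arms paired by independent experiment.
7. Report galectin-8 counts and the fraction of galectin-3-positive compartments carrying galectin-8. Never pool the markers, because the total would inherit the bias.
8. Read the two results together. If galectin-8 drops while galectin-3 holds or rises, suspect failed recruitment. A galectin-3 rise can reflect more injury or poorer repair.
9. Measure release of preloaded dextran if both markers drop or small lesions matter, because it needs no protein recruitment. LysoTracker is weaker evidence because it also responds to pH.

The evidence comes from bacterially damaged phagosomes, and off-target chelator effects remain possible. Your co-stain tests whether silica behaves in the same way.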